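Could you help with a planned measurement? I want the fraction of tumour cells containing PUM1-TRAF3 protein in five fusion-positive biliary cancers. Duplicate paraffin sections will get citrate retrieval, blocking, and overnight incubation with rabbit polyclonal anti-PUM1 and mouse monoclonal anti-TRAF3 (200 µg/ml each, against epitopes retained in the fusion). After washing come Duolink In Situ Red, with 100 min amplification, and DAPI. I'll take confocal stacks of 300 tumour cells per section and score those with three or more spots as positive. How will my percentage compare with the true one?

Duolink produces a spot when two oligonucleotide-bearing secondary antibodies sit within roughly 40 nm of each other, allowing a DNA circle to be ligated and amplified. It therefore reports a rabbit antibody near a mouse antibody, whatever they are bound to. Its specificity depends on stray antibodies being sparse enough that they rarely land together.

Could nonspecific binding be dense enough to matter here? With well-titrated primaries, typically around 1 to 10 µg/ml, it usually contributes few spots. Your 200 µg/ml is roughly 20 to 200 times that, applied overnight to fixed tissue, and one antibody is polyclonal. Specific sites saturate while weak off-target binding keeps rising, and chance pairs increase roughly with the product of the two bound densities. Normal PUM1 and TRAF3 will also bind these antibodies and supply further partners. Blocking and washing are unlikely to remove enough of this, and a false pair amplifies just as well as a true one. Three spots across a confocal stack is then an easy threshold for a cell without fusion protein to reach.

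Your percentage will probably be too high, and could approach 100% regardless of the true fraction. Sectioning and incomplete detection will lose some real spots, but you cannot rely on those losses to cancel the background. Duplicate sections will share the same bias.

If 200 µg/ml is actually the stock concentration, dilution may solve much of the problem. Either way, titrate both antibodies on fusion-positive material and on fusion-negative biliary tissue that expresses both normal proteins. Include controls replacing each primary with concentration-matched IgG, since omitting the primaries only tests the probes. Set your threshold from the spot counts in fusion-negative cells, and check that stromal cells in your tumour sections score negative before counting the five cases.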